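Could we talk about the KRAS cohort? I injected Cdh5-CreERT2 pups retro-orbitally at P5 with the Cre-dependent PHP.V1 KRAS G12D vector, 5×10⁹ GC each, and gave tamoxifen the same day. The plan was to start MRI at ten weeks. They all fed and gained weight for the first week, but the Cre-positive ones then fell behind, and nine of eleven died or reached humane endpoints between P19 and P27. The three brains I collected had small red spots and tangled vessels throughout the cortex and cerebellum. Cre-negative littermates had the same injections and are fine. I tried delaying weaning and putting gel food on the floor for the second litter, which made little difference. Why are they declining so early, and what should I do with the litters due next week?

Most likely you induced too many lesions, with a vector dose over a hundred times what you need. Sparse lesions take only rare initiating events, and endothelium is highly proliferative at P5. Even 1×10⁹ GC gives dozens per brain, whereas about 3×10⁷ GC should give roughly two and let mice reach adulthood. The widespread tangles and red spots suggest malformations that bleed as they enlarge. Healthy Cre-negative littermates argue against vector or tamoxifen toxicity alone, and the failure of gel food and late weaning makes feeding an unlikely primary cause.

For next week's litters, I'd do the following:

- Keep P5 and the tamoxifen constant, and split each litter between 1×10⁷, 3×10⁷ and 1×10⁸ GC, aiming for four or five Cre-positive pups per dose. These are pilot doses that assume a CAG promoter and 100 µg tamoxifen, and each lot needs calibrating. Lowering the vector should reduce the number of mutant cells more predictably than lowering tamoxifen.
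- Recheck the stock titre, and make fresh serial dilutions in PBS with 0.001% Pluronic F-68 to limit losses to plastic. Keep the injection volume the same. For 3×10⁷ GC in 10 µL, you need 3×10⁹ GC/mL.
- Weigh daily from P10, and agree earlier endpoints with your vet, including stalled growth, head doming, ataxia and seizures.
- Examine one or two whole brains per dose around P21, since lesions may be under half a millimetre across, and start MRI at four to six weeks. Choose the dose giving a few discrete lesions with normal growth, then confirm survival to ten weeks. At two lesions per brain on average, about one mouse in seven will have none, so enrol extra.

The other possibility is disease outside the brain, since PHP.V1 isn't brain-exclusive and Cdh5-CreERT2 acts throughout the endothelium. At the next necropsy, check the spinal cord, spleen, lungs, liver, gut and heart, and look for pleural fluid. Substantial disease there would favour a more brain-selective capsid such as BR1. Meanwhile, section the three brains you have for H&E and Prussian blue to look for haemorrhage and hydrocephalus, and image the two survivors now.

If the lower doses give no lesions, step up threefold. If no dose gives both lesions and survival, move both vector and tamoxifen to four to six weeks of age, when the vessels are more mature. That will need its own titration, and if you have spare pups, leaving some uninjected now would let you start it sooner.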